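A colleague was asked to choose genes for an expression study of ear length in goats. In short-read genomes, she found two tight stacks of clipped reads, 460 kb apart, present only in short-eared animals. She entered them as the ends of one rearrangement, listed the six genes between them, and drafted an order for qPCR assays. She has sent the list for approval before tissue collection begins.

Review: Hold the order, because the list depends on boundaries nobody has verified. If short-eared goats carry a segment the assembly lacks, its reads may attach to a small repeat at a normal site. They would clip exactly where the resemblance ends, and only in carriers. One local insertion could thus explain both stacks, and its target gene might lie outside her interval.

Search the aligned pieces and clipped tails against the genome for shared repeats and unplaced sequence. Most importantly, amplify across each site separately in both homozygous classes, with primers in clean flanks and generous extension times, and sequence the products with long reads. Correct the recovered allele with short reads, build it into the assembly, and map all the goats again. Accept it as the full explanation only if both stacks go away. Otherwise, look for a faulty junction or a second variant.

How often this artefact occurs is unknown, and these checks may confirm her rearrangement. Choose the genes around whichever structure they support.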